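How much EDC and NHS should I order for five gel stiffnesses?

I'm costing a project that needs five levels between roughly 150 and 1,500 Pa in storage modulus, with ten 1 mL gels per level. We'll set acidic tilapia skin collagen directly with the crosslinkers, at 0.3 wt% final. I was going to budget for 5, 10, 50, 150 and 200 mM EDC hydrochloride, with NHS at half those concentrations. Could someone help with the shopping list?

Budget for NHS at a tenth of the EDC molarity. At half, you'll get less range and a more erratic progression, which makes five distinct levels harder to hit. My own hunch is that the surplus NHS affects how the links get laid down. Do buy some, as omitting it softens the gels two- to threefold.

I'd also replace four of your doses. At the lower ratio, 5 and 10 mM are too little for a stable gel, while 150 and 200 mM both land near 1,650 Pa.

1. Allow for a pilot, since your bottle of collagen won't necessarily match the usual figures. Three 1 mL gels each at 22, 50 and 100 mM EDC take 99 mg of EDC hydrochloride, 6 mg of NHS and 27 mg of collagen.

2. Cost the main run at 22, 35, 50, 75 and 100 mM EDC, with 2.2, 3.5, 5, 7.5 and 10 mM NHS, all final. Milligrams equal mM × mL × molar mass / 1,000, using 191.7 for EDC hydrochloride and 115.1 for NHS. At 10 mL per level, that totals about 541 mg of EDC hydrochloride, 32 mg of NHS and 150 mg of collagen.

3. Include NaCl and PBS. You'll combine the collagen with an aqueous solution of crosslinkers and salt, everything ice-cold and unneutralized, and allow a night at 25 °C for setting. Six PBS washes of 40 minutes follow. At 10 mL per wash, 59 gels use about 3.5 L.

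4. Book the rheometer for 24 hours after casting the pilot, and run it at 37 °C. Look for G′ above G″ and values around 150, 800 and 1,500 Pa. If you get them, keep the five doses. If not, adjust them from your measurements, and recheck ratio and collagen concentration if the span is inadequate.

To leave room for losses, order 1 g of EDC hydrochloride, 100 mg of NHS, 250 mg of collagen and 5 L of PBS.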